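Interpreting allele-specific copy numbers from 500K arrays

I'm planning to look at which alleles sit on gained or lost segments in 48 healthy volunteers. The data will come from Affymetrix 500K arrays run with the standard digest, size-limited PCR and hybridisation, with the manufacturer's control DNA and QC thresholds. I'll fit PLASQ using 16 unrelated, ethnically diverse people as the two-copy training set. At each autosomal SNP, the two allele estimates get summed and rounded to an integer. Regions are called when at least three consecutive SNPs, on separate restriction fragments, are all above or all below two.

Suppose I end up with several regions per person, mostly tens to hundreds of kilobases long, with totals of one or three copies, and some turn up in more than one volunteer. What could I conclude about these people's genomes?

Let's follow the DNA through and ask what could imitate a changed copy number. The enzyme cuts, but it also responds to sequence, so a polymorphism in its site can push one allele's fragment outside the PCR size window. That looks like a deletion and would recur between people. However, it normally affects one fragment, or two sharing a site, and we require three. Likewise, a variant under a probe weakens hybridisation only locally.

Ligation and PCR favour some fragment lengths and base compositions, while clean-up, fragmentation, labelling and washing change overall brightness. Normalisation and training absorb much of this, and the remainder must move neighbouring SNPs by half a copy in the same direction. As a rough illustration, independent errors of 0.5% in each direction give about one false triplet per eight people, while 1% gives one per person. So minimal calls deserve caution, but each extra SNP cuts that rate sharply, and at roughly 6 kb average spacing, many of our regions should contain ten or more. Regional GC bias can correlate errors, but half-copy shifts would usually produce a noisy sample with many calls, rather than several discrete ones.

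Then we have the training set, which won't be two-copy everywhere. One heterozygous deletion among 16 people moves the baseline by about 3%, whereas a normal sample needs a 25% rise to round to three. Only very common variants should distort the assigned totals.

So we can conclude that these healthy people carry submicroscopic deletions and duplications, most likely germline, with one copy indicating a heterozygous loss and three a single-copy gain. Recurrent regions are probably copy number polymorphisms, and the allele estimates give genotypes such as A or AAB within them. We would confirm important three-SNP calls by qPCR, and treat our count as an underestimate, because small variants and poorly covered regions escape these arrays.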